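When do close replicates agree on the wrong answer? In detergent extraction of drugs from plasma, high salt can sandwich the detergent between two watery layers. Pouring off the top leaves the bottom one to be measured as extract, so every tube gives a similarly inflated volume.

Likewise, non-infectious virus-like particles are often scored by how much shell protein can be spun out of culture fluid. A mutant that builds no recognisable particles can still score well, probably because protein-laden membrane scraps sediment too. Both totals include something that their label leaves out.

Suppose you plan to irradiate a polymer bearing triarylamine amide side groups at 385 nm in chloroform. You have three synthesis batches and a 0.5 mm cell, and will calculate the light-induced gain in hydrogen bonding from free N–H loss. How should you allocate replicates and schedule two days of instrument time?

Again one total carries one label, and repetition cannot remove an unrecognised contribution. N–H loss corresponds to the retained liquid or pellet, and oxidised side groups could be the extra material, exaggerating the gain. Unlike a watery layer, they cannot be drawn off.

In small triarylamine amides, a few percent of radical cations can affect several times as many molecules, probably by mixed-valence association, making N–H loss only an upper bound on bonding. For the polymer this is a suspicion, so test it before adding replicates.

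1. On day one, run one irradiation series per batch, each with a dark control of matching age and thermal history.
2. Book EPR and scattering directly after exposure, because radicals decay.
3. Look for oxidation bands near 3200 and 1566 cm⁻¹, allowing for shifts, and see whether N–H loss tracks them and the radicals.
4. Report irradiated bonding as "at most", without subtracting the radical percentage.
5. Use day two to replicate assembly only if stack bands, expected near 3290 and 1655 cm⁻¹, outgrow the controls and scattering agrees.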